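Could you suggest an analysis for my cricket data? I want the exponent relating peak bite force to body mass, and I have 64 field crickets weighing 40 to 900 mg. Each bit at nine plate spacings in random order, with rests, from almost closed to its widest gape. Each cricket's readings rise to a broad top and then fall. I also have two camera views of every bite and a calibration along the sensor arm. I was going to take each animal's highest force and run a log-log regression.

Go ahead with the regression on individual maxima, once the readings are expressed as force at the mandible tip.

Opening angle causes trouble when animals are measured away from their strongest gape. That gape can change with size, so the shortfall can vary with mass and bias the slope, and you would then need to estimate an optimum for each size class. Your crickets each bit across their whole range, with force falling on both sides of the top. You have therefore measured their peaks directly, wherever they lie, and need no muscle model or angle correction.

1. Use the two camera views to locate the joint axis, contact point and mandible tip for each bite.

2. Apply your calibration to remove differences in leverage along the sensor arm.

3. Divide each force by the cosine of the angle between the bite direction and the sensor axis, because the sensor registers only the component along that axis.

4. Multiply by the contact out-lever divided by the tip out-lever, measuring both perpendicular to the joint axis. Otherwise a cricket that bites nearer the joint will look stronger than it is.

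5. Select each cricket's highest standardised force. Do this after the conversions, since they may change which bite ranks first.

6. Fit log F = a + b log M, where F is that force and M is body mass, using one point per cricket. The slope b is your exponent.

7. Plot the residuals against mass to look for curvature or uneven scatter, and review the video for any outlier.

Report b with its confidence interval, alongside the two-thirds expected for geometrically similar animals with equal muscle stress. Describe the nine spacings in your methods so that readers can see how the peaks were obtained.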